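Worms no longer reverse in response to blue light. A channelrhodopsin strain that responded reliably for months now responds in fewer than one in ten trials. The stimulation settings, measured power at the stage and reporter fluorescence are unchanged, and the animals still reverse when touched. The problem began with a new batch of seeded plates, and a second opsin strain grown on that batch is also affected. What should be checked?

Check the all-trans-retinal (ATR) in the new plates first, as it was probably left out, too dilute or degraded. Worms need supplied retinal for channelrhodopsin to work, but the reporter glows and touch responses persist without it. Two strains failing on one batch fits this well.

Ask whoever seeded the plates whether ATR went in, at what dilution and from which tube. If it was added correctly, suspect an old or repeatedly opened stock, or plates left to dry in the light. Less likely, a thin or contaminated lawn is reducing uptake, so look at the bacteria and start a new OP50 culture from a single colony.

For replacement plates, make 100 mM ATR in ethanol, preferably from an unopened vial, and store small, foil-wrapped aliquots at -20 °C. Use your previous working concentration, or add 1 to 5 µl per ml of OP50 culture just before seeding, giving 100 to 500 µM. Spread about 250 µl per 6 cm plate, dry in the dark, and use within a week, refrigerating any spares.

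The quickest test is to split L4 siblings among the suspect plates, suspect plates topped up with fresh ATR, and entirely fresh ATR plates. Add fresh plates made with the old ATR if any remains. Keep them dark overnight and test 10 to 15 worms per group at your usual settings. Rescue by the top-up confirms a retinal problem. If the old ATR also works, the fault was in plate preparation or storage, and if it fails, discard it. If fresh plates work but the top-up doesn't, replace the bacteria and agar batch.

Should recovery be weak, raise a full generation on fresh ATR plates. If that fails too, borrow working plates from another lab and thaw your frozen strain. In future, test each batch with a reliable strain before the previous one runs out, and stripe the ATR plates with a marker, since they look just like ordinary ones.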